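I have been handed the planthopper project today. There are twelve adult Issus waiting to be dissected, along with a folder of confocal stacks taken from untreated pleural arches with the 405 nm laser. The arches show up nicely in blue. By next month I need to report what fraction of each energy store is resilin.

Chitinous cuticle fluoresces blue at 405 nm, so those stacks cannot tell me where resilin ends, and thresholding them would probably inflate my fraction. I need a separate signal. I will soak fresh arches overnight in Acridine Orange (0.01 mg/ml in PBS, 1% Triton X-100) and image it at 488 nm, collecting 520–580 nm. Stained voxels will count as resilin, and the remaining blue ones (405 nm excitation, 410–465 nm emission) as cuticle. My fraction is resilin divided by their sum. Since the dye is nonspecific, I will take wide-field ultraviolet photographs beforehand for comparison.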